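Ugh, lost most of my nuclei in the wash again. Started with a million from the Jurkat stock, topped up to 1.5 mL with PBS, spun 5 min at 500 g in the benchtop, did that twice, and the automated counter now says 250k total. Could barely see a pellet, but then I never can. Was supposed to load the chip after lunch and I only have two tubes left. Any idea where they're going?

Most likely they're sticking to the tube wall and leaving with the supernatant. Plain PBS encourages that, and losing half per wash gives exactly your 250k.

1. To stop sticking, use low-bind tubes precoated with cold PBS plus 1% BSA, and wash in that too.
2. A fixed-angle rotor smears the pellet up the side, where it's easily aspirated. Use a swinging bucket if available, at 500 g for 8 to 10 minutes at 4 °C. Otherwise, point the hinge outwards and pipette from the opposite side. Leave 50 µL behind.
3. The counter may be missing nuclei because they're smaller than cells. Check with a haemocytometer, especially if the starting million was a cell count. If your stock is nuclei frozen in concentrated glycerol, they may stay shrunken even after washing, so check their diameter against the counter's minimum size and any traps on the chip.
4. If you see debris or stringy clumps, they're rupturing. Add 2 to 3 mM MgCl2, pipette gently and shorten the lysis next time.

Before touching another tube, recount your current sample by hand and check the supernatants if you still have them. Nuclei there mean poor pelleting or aspiration, and you can spin them back down. Few in either points to sticking or rupture.

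For this afternoon, 250k may be enough in a smaller volume. If not, give one tube a single BSA wash, keep its supernatant until you've counted, and hold the last in reserve.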